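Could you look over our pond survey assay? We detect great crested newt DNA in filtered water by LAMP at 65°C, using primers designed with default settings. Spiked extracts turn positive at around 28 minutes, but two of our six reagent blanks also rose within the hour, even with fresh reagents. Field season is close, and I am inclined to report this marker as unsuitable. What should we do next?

Rejecting the marker now could blame the site for a problem caused by inner primer length. Default F1c and B1c stems span 20-22 nt, and shorter ones often give less background. Clip both at the 5′ end to produce four pairs of about 17, 15-16, 14 and 12 nt, spanning stem Tm values from 57°C down to 40°C. Preserve the rest of the design. Since the best length is set-specific, watch all four for 90 minutes with replicate spikes and blanks, favoring clean blanks over speed. Abandon the site if none runs clean.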